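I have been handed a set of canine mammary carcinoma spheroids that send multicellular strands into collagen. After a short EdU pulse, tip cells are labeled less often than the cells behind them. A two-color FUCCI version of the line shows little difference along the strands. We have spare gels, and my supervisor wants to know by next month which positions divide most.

I need to separate where cells replicate from where they divide. Followers can swap forward during G2, so poorly labeled leaders could divide most. FUCCI can hide this by pooling S with G2. At each rank, I'll divide the G2 fraction (cytoplasmic cyclin B1, no phospho-histone H3) by the EdU fraction. A tipward rise suggests drift. After pulses of 15 to 120 minutes and immediate fixation, older, EdU-negative G2 cells should then lie ahead of labeled ones. Findings vary between labs, so I'll also film strands and count divisions per cell-hour by rank.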